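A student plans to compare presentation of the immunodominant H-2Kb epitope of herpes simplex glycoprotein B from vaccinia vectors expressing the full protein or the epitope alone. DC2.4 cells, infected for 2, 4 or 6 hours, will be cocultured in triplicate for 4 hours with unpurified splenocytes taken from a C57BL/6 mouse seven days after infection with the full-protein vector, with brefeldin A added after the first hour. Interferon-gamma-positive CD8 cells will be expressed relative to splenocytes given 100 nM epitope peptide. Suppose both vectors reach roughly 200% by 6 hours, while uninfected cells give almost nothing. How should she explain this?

The obvious reading is that both vectors present the glycoprotein B epitope very efficiently, with infected cells stimulating T cells twice as well as synthetic peptide does.

However, the assay counts responding cells, and 100 nM of this high-affinity peptide should already activate nearly all the epitope-specific cells capable of making interferon-gamma. Better presentation of the same epitope could hardly double their number. A value of 200% suggests that T cells of other specificities are responding.

The source of the splenocytes explains why. The mouse was infected with recombinant vaccinia, so at day seven its spleen contains a large CD8 response to vaccinia itself, including the dominant B8 epitope and many others. DC2.4 cells infected with either vector display these epitopes alongside the glycoprotein B epitope. The numerator therefore includes both vaccinia-specific and glycoprotein B-specific cells, while the peptide denominator includes only the latter. As an illustration, if 10% of CD8 cells respond to the peptide and another 10% respond to vaccinia antigens, the result is 200%. The uninfected control cannot reveal this, because it lacks both sets of antigens.

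The shared vaccinia response also undermines the comparison between constructs. Similar totals do not establish similar presentation of the inserted epitope, since much of each signal could arise without any insert.

She should infect DC2.4 cells with vaccinia lacking glycoprotein B, which should give a substantial response from these same splenocytes. To compare the two antigen forms properly, she should use responders that have not been primed against vaccinia, such as splenocytes from a herpes simplex-infected mouse or an epitope-specific T cell line.

The explanation that holds is additional recognition of the vaccinia vector. The 200% figure does not measure presentation of the glycoprotein B epitope.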